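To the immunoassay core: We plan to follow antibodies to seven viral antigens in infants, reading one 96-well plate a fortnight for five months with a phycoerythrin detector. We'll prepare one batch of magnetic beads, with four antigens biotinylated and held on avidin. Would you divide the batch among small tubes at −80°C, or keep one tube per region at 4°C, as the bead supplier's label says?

Reply: Your last plate depends on protein prepared months earlier, and finishing a preparation doesn't finish its chemistry. Enzymologists meet this when a doubly hydroxylated product keeps decaying after the enzyme is removed, leaving compounds that may be mistaken for intermediates.

The supplier's label describes bare beads, whereas yours will last only as long as their antigens. Over weeks at 4°C, some signals climb and others sink, particularly with biotinylated antigens, probably because the proteins are unstable. You could mistake that for new infection or fading maternal antibody.

Use the small tubes. Coupled beads, avidin-captured ones included, withstand a single freeze-thaw without glycerol. Straight after blocking, suspend them in PBS, pH 7.4, with 0.1% BSA, 0.02% Tween-20 and 0.05% azide, and freeze 60,000 per region per plate. Next day, confirm that thawed and refrigerated beads give overlapping serum dilution curves. The six-month frozen limit rests only on working practice, so chart a control serum throughout, and thaw each tube just once.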